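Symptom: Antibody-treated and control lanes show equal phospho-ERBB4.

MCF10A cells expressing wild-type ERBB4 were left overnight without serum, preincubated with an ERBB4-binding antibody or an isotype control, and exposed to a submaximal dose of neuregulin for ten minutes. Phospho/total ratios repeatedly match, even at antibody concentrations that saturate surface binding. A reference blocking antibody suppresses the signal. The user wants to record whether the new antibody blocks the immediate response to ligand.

Interpretation: Equal bands are inconclusive when a variant is being tested for activation against wild type. Its advantage may emerge only after prolonged deprivation, such as eight EGF-free days in serum, with or without continuous neuregulin. Here, all lanes carry wild-type receptor, and the immediate ligand response is itself the property under test, so that concern does not apply.

Action: Keep the existing protocol. The reference blocker shows that inhibition was detectable. Record that the new antibody does not measurably block acute neuregulin-induced phosphorylation, and list the concentrations tested.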